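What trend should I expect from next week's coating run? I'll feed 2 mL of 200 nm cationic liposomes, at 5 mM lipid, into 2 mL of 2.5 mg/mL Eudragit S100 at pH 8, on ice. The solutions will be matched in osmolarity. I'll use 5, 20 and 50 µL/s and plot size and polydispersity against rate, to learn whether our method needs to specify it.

Osmotic shrinkage won't complicate the sizes, as your solutions are matched. The shape of the plot depends more on your changing the particles' sign a few at a time. That leaves attractive partners side by side, and the resulting aggregation can be much the same over a wide span of slow feeds.

Your shortest addition is 40 seconds, probably long enough for S100-covered, negative vesicles to pick up positive arrivals. I would therefore expect a nearly flat line, with both measurements higher than they need be, tempting you to leave rate out of the method.

That line could mean that all three conditions aggregate equally. Extend it with replicates at 250 µL/s, or eight seconds, and with one brisk injection, keeping the polymer at 1000 rpm. Expect smaller, more uniform particles around 250 µL/s, although the evidence is narrow and the threshold unknown. Omit rate only if the fastest addition is no better either. If clusters remain, try polymer levels on either side of 2.5 mg/mL: too little causes aggregation, and going higher isn't known to help.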